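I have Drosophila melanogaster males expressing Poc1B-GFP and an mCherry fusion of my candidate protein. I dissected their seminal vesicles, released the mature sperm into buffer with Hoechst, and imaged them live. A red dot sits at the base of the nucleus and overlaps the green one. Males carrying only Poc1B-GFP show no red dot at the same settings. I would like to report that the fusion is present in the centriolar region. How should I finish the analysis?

You can read the overlap in the ordinary way. A dot in that position deserves suspicion when mature fly sperm have been stained with goat or donkey IgG secondaries, because most of those conjugates bind there unaided and can overlap a true marker. Your sperm were imaged live with only a DNA dye added. No antibody touched them, so that source of signal is absent.

Proceed with a standard colocalization analysis. Collect the channels sequentially, avoid saturation, and choose sperm heads that stay still between exposures. Check channel alignment with multicolor beads. Then draw an intensity profile along the long axis of each head, through the nuclear base, and record the distance between the red and green peaks. Repeat this with several males.

Show the GFP-only sperm beside the experimental images with the same display range, since they address both autofluorescence and green signal leaking into the red channel. If the peaks consistently coincide, report that the mCherry fusion localizes to the centriolar region, within the resolution of your microscope.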